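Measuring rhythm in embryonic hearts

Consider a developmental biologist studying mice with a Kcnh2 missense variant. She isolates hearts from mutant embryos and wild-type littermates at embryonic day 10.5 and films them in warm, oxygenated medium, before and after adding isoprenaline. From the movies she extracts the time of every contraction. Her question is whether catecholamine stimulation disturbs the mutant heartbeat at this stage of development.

An agonist in the medium reaches cardiac receptors without passing through a nerve. Whether that is a weakness depends on how the heart normally receives its stimulus. Once sympathetic fibers supply the muscle, a variant in this gene may act partly by making those neurons hyperactive. A calm response to isoprenaline then cannot exclude a neuronal trigger, and the neurons themselves must be stimulated.

At embryonic day 10.5, sympathetic fibers have yet to reach the mouse heart. Its catecholamines come from non-neuronal sources, so bath application is an appropriate challenge, and the movies can be analyzed in the standard way.

For each heart, select windows of equal duration before treatment and after the rate has stabilized. Calculate the mean interbeat interval and its standard deviation, then compare the changes between genotypes, accounting for litter. Confirm that temperature stayed constant, because embryonic rate is sensitive to it. Review irregular stretches for premature contractions, pauses and atrioventricular block. State the conclusion for this developmental stage, since older, innervated hearts require their own test.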